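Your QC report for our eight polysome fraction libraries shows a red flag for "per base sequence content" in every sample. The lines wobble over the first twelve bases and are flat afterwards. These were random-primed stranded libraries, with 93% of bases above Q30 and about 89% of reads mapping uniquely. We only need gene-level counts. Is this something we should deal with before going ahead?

No, you can go straight ahead. That wobble is normal for random-primed RNA-seq libraries. The primers favour certain sequences slightly, which skews the first twelve or so bases, and the QC software flags it because it expects even composition throughout. Your Q30 and unique mapping rates are both good.

There's no need to trim those bases, since trimming only hides the pattern without changing which fragments were captured. The bias is shared by all eight libraries, so it largely cancels when you compare a gene across fractions.

When counting, do check the strand setting. Most dUTP kits are reverse-stranded (-s 2 in featureCounts). If you're unsure, try both orientations on one sample and use the one that assigns far more reads.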